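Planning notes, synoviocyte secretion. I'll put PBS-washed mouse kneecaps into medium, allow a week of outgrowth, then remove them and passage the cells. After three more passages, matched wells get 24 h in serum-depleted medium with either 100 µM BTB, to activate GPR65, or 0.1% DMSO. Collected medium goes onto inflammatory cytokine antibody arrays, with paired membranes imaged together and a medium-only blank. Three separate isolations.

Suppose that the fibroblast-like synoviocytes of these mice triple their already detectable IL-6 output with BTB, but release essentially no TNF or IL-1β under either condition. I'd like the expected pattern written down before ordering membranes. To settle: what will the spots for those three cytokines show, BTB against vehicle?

The obvious expectation is that the IL-6 spots will be visible with vehicle and stronger with BTB, while TNF and IL-1β stay at background on both membranes. Each spot reports what accumulated in the medium over 24 h, so the pattern should follow what the cells secrete.

What could undo this is another cell type in the wells. Kneecap explants bring macrophages, other leukocytes and endothelial cells with them. Macrophages matter most, since they express GPR65 and can make all three cytokines. To change the pattern, though, they would have to persist in appreciable numbers and be stimulated enough to secrete detectable amounts.

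That is unlikely after a week of outgrowth and four passages in all. Nonadherent leukocytes leave with the medium changes. Macrophages divide little under these conditions and tend to stay on the plastic during trypsinization, while endothelial cells do poorly without their growth supplements. The fibroblasts refill the flask each time. Assuming splits of about one in three, a nondividing contaminant would be diluted roughly 80-fold even if it transferred perfectly. The few macrophages left would also have no stimulus such as LPS to drive TNF or IL-1β production, and GPR65 signals through cAMP, which tends to restrain TNF. Carryover from the tissue is too small to alter the prediction.

The straightforward expectation holds, and I can order the membranes. After background subtraction and normalization to the reference spots, IL-6 should be clearly stronger with BTB than with vehicle in each of the three isolations. The ratio may be near threefold on an unsaturated exposure, although the array is only semiquantitative. The TNF and IL-1β spots should look like the medium-only blank under both conditions.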